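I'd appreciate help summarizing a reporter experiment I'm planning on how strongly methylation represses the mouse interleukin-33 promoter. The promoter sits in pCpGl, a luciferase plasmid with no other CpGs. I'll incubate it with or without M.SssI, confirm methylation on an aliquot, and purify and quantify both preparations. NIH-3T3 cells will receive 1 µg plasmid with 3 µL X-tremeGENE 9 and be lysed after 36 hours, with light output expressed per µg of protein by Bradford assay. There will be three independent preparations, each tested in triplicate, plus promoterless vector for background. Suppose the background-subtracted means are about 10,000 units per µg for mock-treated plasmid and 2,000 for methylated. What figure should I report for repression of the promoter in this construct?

Your readout measures active luciferase per amount of cell protein, so it depends on both promoter activity and how much plasmid reaches the nuclei. Bradford normalization corrects for cell material but not delivery. If methylation did nothing to the promoter, you would expect about 10,000 units from both preparations, unless the methylated plasmid were delivered or retained less well.

To explain your result that way, it would need to be five times less available. Methyl groups on a few promoter CpGs leave the plasmid's charge unchanged and its size essentially so, giving the reagent little reason to package it differently. NIH-3T3 cells also have no known system that rapidly destroys CpG-methylated DNA. Both samples undergo the same incubation, purification and quantification, so handling differences should be modest and are unlikely to produce a consistent fivefold gap across independent preparations.

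Methylation of the luciferase gene or backbone could also lower the light without acting through the promoter, but pCpGl has no CpGs there for M.SssI to modify. The repression can therefore be assigned to the insert.

I would report about 80% repression, or a fivefold reduction, since 2,000 divided by 10,000 leaves 20% of the mock-treated activity. Calculate the ratio for each preparation and give the uncertainty across those three. You could write: “In vitro CpG methylation reduced mouse interleukin-33 promoter activity in pCpGl by approximately 80% relative to mock-treated plasmid in NIH-3T3 cells at 36 hours.”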